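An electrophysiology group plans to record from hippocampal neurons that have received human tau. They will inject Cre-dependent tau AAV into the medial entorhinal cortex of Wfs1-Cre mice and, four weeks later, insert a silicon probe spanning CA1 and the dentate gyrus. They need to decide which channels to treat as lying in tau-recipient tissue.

Channel assignment follows tau's destination, which depends on the neurons transduced. Those neurons are selected jointly by Cre and injection position, so genotype alone cannot mark dentate channels as tau-free.

At AP −4.85 and ML +3.45 mm, inject at DV −3.3 to make CA1 the selective recipient. At DV −3.7, expect dentate spread and weaker CA1 labeling. Because evidence for this shift is limited, pilot both depths with a reporter. After recording, classify placements blind to hippocampal results, stain both subfields to confirm channel assignments, and keep dorsal and ventral animals apart in the analysis.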